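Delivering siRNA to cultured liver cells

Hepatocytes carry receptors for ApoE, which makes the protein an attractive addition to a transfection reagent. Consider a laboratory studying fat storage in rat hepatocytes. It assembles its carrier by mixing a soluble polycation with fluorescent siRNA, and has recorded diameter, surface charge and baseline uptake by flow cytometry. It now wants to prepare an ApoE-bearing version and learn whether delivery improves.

Incubate the formed polyplexes with ApoE alone, starting at 12.5 µg/mL for one hour at room temperature. The polysorbate 80 underlayer customary for solid particles should be omitted, because it can eliminate polyplex uptake despite increasing bound protein and leaving diameter and charge unremarkable. The return on direct coating depends on the carrier, being slight for PEI and greater for a hydrophobic polymer. This guidance rests on limited evidence from glioma cells, so confirm it in hepatocytes by measuring internalized fluorescence and silencing beside an uncoated control.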